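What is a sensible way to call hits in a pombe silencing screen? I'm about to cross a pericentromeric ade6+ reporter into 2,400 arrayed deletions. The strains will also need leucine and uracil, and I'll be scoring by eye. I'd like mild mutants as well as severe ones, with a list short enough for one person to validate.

Best answer: Wanting mild mutants makes the readout critical. A faint signal is only useful if few other things produce it, and thousands of deletions offer many other things.

Pink colour on low adenine does badly here, probably because pigment can change without silencing changing, though nobody has established that. You would validate lots of unpromising strains. The limited evidence puts colour level with growth for severe mutants, but makes intermediate growth about four times richer in known silencing genes.

So use PMG with leucine and uracil but no adenine. Pin in quadruplicate, include wild type, clr4Δ and sir2Δ, and incubate at 32°C for around five days, until sir2Δ is distinguishable from wild type. Sort colony sizes into four bins, from strong growth down to wild type. Your hits are the top two bins in full, with no colour filter and no slots held for pink strains.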